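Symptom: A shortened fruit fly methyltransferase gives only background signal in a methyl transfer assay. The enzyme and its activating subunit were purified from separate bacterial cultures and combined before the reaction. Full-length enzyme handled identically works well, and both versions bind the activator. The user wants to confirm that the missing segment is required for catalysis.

Action: Co-express the shortened enzyme itself with the activator. The activator may prevent aggregation during synthesis, and only intact enzyme may recover when it arrives late. Neither binding nor your full-length control excludes this.

Purify through the enzyme's tag, remove aggregates by gel filtration, and assay with saturating activator beside an equal concentration of co-expressed full-length enzyme. Restored activity, absent from a catalytically dead control, means catalysis does not require the segment. An inactive, unaggregated complex suggests that it does. Evidence for such rescue is limited, so compare both preparations for each deletion.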